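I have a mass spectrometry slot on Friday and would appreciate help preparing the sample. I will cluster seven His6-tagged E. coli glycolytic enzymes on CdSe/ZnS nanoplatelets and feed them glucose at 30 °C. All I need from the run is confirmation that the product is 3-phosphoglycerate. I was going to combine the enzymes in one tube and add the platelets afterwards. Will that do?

Yes, it will. Assembly order matters when you want high flux from these clusters. You would then add the enzymes to the platelets in pathway order, 10 minutes apart, and verify the benefit against a premix, since labs get differing results.

Your question is only what the product is, and premixed clusters make it too. Combine everything as planned, incubate, and add glucose and cofactors. Filter out the clusters and protein, then run the filtrate by LC-MS beside an authentic standard and a glucose-free blank. Keep your premix.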